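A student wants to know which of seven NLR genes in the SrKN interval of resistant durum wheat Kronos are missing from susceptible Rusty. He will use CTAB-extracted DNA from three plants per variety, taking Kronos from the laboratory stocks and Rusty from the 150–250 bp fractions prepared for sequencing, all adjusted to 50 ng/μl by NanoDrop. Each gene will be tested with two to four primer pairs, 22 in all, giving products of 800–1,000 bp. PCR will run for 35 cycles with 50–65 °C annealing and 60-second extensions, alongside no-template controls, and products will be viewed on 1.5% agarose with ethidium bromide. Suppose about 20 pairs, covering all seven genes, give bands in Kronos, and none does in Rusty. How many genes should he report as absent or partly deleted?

Let's start with what makes a band. Ethidium bromide shows us accumulated product, and exponential amplification needs template molecules that span both primer sites. Here those sites are 800–1,000 bp apart. Kronos stock DNA should easily cover that distance, but the Rusty DNA comes from fractions of 150–250 bp, so even its longest fragments are less than a third of the length we need.

Could something rescue the reaction? A few long molecules might survive size selection, or overlapping fragments might extend one another during cycling. But we would be relying on trace carryover, or on several successive overlaps finding each other in a huge, repetitive wheat genome. Neither is likely to give dependable bands in 35 cycles.

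Now let's suppose that nothing is deleted and Rusty carries all seven genes intact. We would still expect bands in Kronos and empty lanes in Rusty, exactly as described. NanoDrop cannot warn us, because short fragments absorb at 260 nm much as long DNA does. The no-template controls only check contamination, and the Kronos bands only show that the primers work on long template. Using more plants and primer pairs repeats the same limitation.

We should also consider primer mismatches, since NLR genes vary considerably between varieties. Those could silence individual pairs, although they are a much weaker explanation for uniform failure than the known fragment size. A deletion of the whole cluster is biologically possible, but these lanes cannot distinguish it from an intact cluster.

So he should report no genes as absent or partly deleted on this evidence, and treat all seven as undetermined. We would have him extract unsheared Rusty DNA, check its size on a gel, and repeat the PCRs alongside a conserved control amplicon of about 1 kb that works in both varieties. Any Rusty sequencing reads could then corroborate deletions through missing coverage across the interval.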